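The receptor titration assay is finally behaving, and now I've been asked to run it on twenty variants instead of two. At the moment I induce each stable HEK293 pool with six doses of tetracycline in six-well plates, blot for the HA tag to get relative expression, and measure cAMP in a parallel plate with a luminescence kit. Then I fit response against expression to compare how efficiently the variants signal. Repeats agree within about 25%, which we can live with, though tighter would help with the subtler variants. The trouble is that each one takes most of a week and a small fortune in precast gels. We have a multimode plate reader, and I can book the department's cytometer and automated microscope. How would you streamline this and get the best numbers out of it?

I'd move everything to 96-well plates and replace the blots with anti-HA flow cytometry. If the tag is extracellular, staining intact cells measures surface receptor, which stops poor trafficking masquerading as poor signalling. If it's intracellular, fix and permeabilise for total expression, and check localisation on the microscope.

Seed sister plates from one suspension and induce with shared tetracycline dilutions, including zero, in tetracycline-free serum. Six doses in duplicate fit seven variants plus wild type per plate, so twenty need three plates per readout, plus room elsewhere for standards and parental controls. Detach without trypsin, use a saturating, directly conjugated antibody and a viability dye, and collect about 10,000 cells per well.

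Inspect each variant's HA histograms across the doses. If the population shifts together, use background-subtracted mean fluorescence. Tet pools can instead respond by switching more cells on, and cAMP may saturate in a bright minority, making a normal variant look inefficient for its mean expression. In that case, gate against uninduced cells and fit the cAMP increase, divided by the positive fraction, against the positive cells' mean. Strongly bimodal pools may need sorting or rederiving.

Measure cAMP in white plates at saturating agonist, converting luminescence through a standard curve. Compare initial slopes of response against expression, normalised to wild type on each plate, across three independent days. Forskolin controls help catch differences between pools.

If detaching cells becomes the bottleneck, an on-cell HA ELISA is quicker, though you lose the distributions, so check each pool by flow first. Before scaling up, check that your original two variants give the same answer.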